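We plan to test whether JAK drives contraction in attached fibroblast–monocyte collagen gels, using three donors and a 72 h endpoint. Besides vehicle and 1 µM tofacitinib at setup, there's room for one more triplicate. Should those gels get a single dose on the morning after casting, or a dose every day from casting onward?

Daily dosing sounds more thorough, but like your existing arm, it exposes the cells from the beginning. In any process with successive stages, early interference may alter what follows, so continuous treatment can't be assumed to include the effect of late treatment. You could get two negatives and wrongly feel sure that JAK is irrelevant.

In these gels, tofacitinib given only at setup leaves contraction intact, whereas a first dose at 24 h largely blocks it, the opposite of TGF-β receptor inhibition. Replenishing might help if the drug is being lost, but that explanation is untested.

Take the single later dose. Leave those gels drug-free for 24 h, confirm that contraction hasn't started, and bring the existing medium and gel to 1 µM, giving the other arms vehicle. Use this as your main comparison, and treat 24 h as provisional, because few timings have been explored.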